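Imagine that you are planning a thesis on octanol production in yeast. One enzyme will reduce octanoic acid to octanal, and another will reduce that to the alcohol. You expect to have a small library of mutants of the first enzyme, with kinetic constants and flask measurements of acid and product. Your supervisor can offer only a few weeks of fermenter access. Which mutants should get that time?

Most of you would start with the fastest mutants and drop any that leave acid behind. Apply that rule to Corynebacterium glutamicum making 1,5-pentanediol, and you lose the reductase variant MAP1040 M296E. It is roughly ten times less efficient than its parent and middling in flasks, but in a batch fermenter it delivers around 50% more product, most likely by sparing the cells a buildup of toxic aldehyde.

So ask your yeast before you commit your thesis. Choose one mutant with low kcat/Km that holds its flask titer. Run it in batch beside wild type and wild type expressed from a weaker promoter, with two vessels each. Follow octanol, acid, biomass and chemically trapped octanal through the run.

Should both low-activity strains make more octanol, your next experiment is a ladder of activities that reaches down to a slow mutant. Fill it with mutants whose flask titers are indistinguishable from wild type, forgive their leftover acid, and verify the best in fed-batch. Should neither make more, stay with the faster enzyme and devote your next chapter to the octanal-reducing step.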